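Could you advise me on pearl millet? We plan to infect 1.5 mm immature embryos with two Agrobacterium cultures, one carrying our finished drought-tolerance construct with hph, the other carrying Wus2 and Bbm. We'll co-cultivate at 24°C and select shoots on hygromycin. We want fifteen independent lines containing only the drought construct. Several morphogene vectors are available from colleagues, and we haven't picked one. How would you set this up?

Start from the fact that the cells you want to keep are different from the cells that make the stimulus. Whenever one cell has to supply another, only part of its output arrives, so a level of expression that serves the producer can leave its neighbours short.

Your producers are the cells that take up the morphogenes, and your future lines are nearby cells that take up only the drought construct. With too little WUS protein, those cells could be transformed perfectly well and never form shoots, and you might write off the millet as recalcitrant. In sorghum, the weak Axig1:Wus2 cassette works when it shares the trait's T-DNA, yet can yield nothing from a separate culture. The promoter is probably responsible, though the evidence is thin, and for millet this is only a suspicion.

Ask your colleagues for maps, and choose a vector with the strong maize PLTP promoter on both Wus2 and Bbm. Having it on Bbm alone appears insufficient. As a starting recipe, bring each culture to OD550 0.7 and mix nine parts trait to one part morphogene. Run a pilot with each culture alone as a control, and screen the shoots by PCR for trait, marker and morphogenes. If the arrangement works in millet, the mixture should give trait-positive, morphogene-free plants well above the trait-only control. Size the main experiment from that yield.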